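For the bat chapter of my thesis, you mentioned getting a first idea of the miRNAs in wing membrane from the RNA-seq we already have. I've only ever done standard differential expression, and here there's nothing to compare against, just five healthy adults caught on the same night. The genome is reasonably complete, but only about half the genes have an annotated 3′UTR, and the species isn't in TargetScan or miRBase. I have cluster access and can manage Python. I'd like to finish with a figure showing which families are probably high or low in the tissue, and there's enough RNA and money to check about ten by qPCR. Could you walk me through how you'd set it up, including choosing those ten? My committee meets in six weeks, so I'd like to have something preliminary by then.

I'd test whether genes carrying each family's sites are unusually low in expression. Borrow conserved mammalian seeds from TargetScan, and fill missing UTRs using StringTie or 1 kb beyond the stop codon.

Count 7mer and 8mer sites, then regress mean log TPM on each family's counts, adjusting for UTR length and GC content. Plot ranked z-scores against composition-matched control seeds, showing each bat, and check that annotated UTRs alone agree.

Your figure can show "probably high", but not "low". Lowered targets suggest abundance, but families with raised targets needn't be scarcer than unshifted ones, probably because many of those are already too scarce to repress measurably. Label both "no detected repression", and don't pick negatives by raised targets. For qPCR, choose six top hits, two skin positives (miR-203, miR-205) and two tissue-restricted negatives (miR-122, miR-208a).

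Confirm the mature sequences in your genome and order assays by week three. If nothing beats the controls, spend the money on small RNA-seq instead.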